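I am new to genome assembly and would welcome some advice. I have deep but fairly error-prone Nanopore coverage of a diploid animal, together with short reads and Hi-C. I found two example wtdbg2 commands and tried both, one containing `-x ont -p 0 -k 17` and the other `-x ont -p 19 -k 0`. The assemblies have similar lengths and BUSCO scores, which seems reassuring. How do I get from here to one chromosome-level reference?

Those two commands differ in how they treat runs of a repeated base. The first uses k-mers as they appear in the reads, and the second collapses each run before matching. They probably detect different overlaps as a result, so similar scores may conceal different gene sets and different breakpoints. Simply picking one could cost you both genes and contig length.

Begin by finding out how far they really agree, since everything else depends on it. Apply the same BUSCO analysis to each and compare the names of the complete genes. If U genes are complete only in the lower-scoring assembly and T were searched, U/T is about the largest improvement you can hope for. Align the assemblies too, looking for places where one continues through a break in the other.

Should the lower scorer provide no new genes or links, leave it out. If it provides either, merge the pair with quickmerge. Make the more complete assembly the query, set the minimum alignment length with `-ml 10000`, and put the anchor cutoff, `-l`, near the N50 of the remaining assembly. Not all U genes are likely to carry over.

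Next, test the product, because the evidence behind this practice is sparse. Compare it with both starting assemblies and with one from a different program, such as Flye. All must have had the same amount of polishing, as uncorrected errors make genes look incomplete. A good merge improves completeness as well as contiguity, stays near the expected genome size and adds few duplicated genes. Longer contigs by themselves might just be wrongly joined.

Once you have chosen, polish. Three Racon rounds with the long reads followed by three Pilon rounds with the short reads is a workable schedule. Plot your read coverage and use that histogram to choose cutoffs for removing haplotigs. Then check short-read k-mers for content that is missing or present twice, scaffold with Hi-C, and repair the misjoins visible in the contact map.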